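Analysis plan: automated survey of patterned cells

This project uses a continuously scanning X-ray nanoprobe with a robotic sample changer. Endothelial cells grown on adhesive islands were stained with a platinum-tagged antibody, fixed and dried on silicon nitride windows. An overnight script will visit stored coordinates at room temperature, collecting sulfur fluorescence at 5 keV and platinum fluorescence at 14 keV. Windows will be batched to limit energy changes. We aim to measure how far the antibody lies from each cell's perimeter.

The queue will contain two passes, with platinum on every window completed before sulfur begins. No 5 keV preview or autofocus will touch a survey cell beforehand. Such exposure can shrink cells despite fixation and drying, so a later platinum map could place the antibody falsely far inside the perimeter. Window corners can register the passes, but cannot undo a change in cell shape.

The run will proceed as follows.

1. The operator photographs all islands and tunes the beam on unused ones.
2. One unused cell receives two 5 keV scans at the intended speed, and their perimeters are compared. Shrinkage has been seen in some facilities and not others, and fast scanning alone does not ensure a low dose in a tightly focused beam.
3. The script stores full 14 keV spectra for all targets.
4. It then maps sulfur at the fastest speed giving a distinct perimeter, skipping cells already outlined by native elements.
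5. The operator photographs the islands again.

Where registered sulfur and zinc perimeters differ by over a beam width or so, distances will be measured from first-pass zinc.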